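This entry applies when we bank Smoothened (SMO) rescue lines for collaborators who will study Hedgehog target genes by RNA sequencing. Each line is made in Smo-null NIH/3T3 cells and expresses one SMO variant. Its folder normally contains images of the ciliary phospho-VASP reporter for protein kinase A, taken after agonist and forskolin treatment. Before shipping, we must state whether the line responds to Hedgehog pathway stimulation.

1. Measure agonist-induced Gli1 mRNA before calling a line responsive. Images alone can mislead, because W622A/R632A/R633A lowers phospho-VASP without activating transcription.
2. Judge reporter suppression against null, wild-type and A635S cells. A635S, built to change the pseudosubstrate into a substrate, weakens suppression, although it may not abolish it.
3. Record the two results separately on the shipping sheet, since neither reliably predicts the other.
4. Check both mutants in our own stocks before relying on them, because experience in other laboratories is mixed.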